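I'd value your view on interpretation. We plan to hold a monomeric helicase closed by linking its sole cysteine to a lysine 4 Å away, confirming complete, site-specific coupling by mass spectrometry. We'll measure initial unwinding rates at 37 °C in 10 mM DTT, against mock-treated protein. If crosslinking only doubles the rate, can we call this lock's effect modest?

A small gain over an untreated sample raises the possibility that the sample had the input all along, which would disguise a large effect. Serum does this in malaria experiments, slipping glucose into supposedly glucose-free medium and hiding the parasites' need for it.

For a helicase, the concern is two closely placed cysteines forming a disulfide. That can apparently lock the control despite 10 mM DTT, and calls for titrating reductant against a chemically crosslinked reference. Your spacing is similar, but a disulfide takes two sulfurs. Lysine has none, and your monomer has no second cysteine to offer.

The mock-treated protein is thus a valid unlocked baseline. Keep your usual DTT, and if the doubling holds across independent preparations, report that this crosslink activates unwinding about twofold under your conditions.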